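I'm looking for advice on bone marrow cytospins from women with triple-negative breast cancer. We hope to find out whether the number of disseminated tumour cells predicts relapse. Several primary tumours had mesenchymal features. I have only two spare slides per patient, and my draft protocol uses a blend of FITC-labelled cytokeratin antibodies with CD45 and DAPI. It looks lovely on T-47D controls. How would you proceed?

Change the stain before spending those slides. Mesenchymal-like cells often carry little cytokeratin, and your blend could show just one in ten of them, however many isoforms it binds. Bright T-47D controls conceal that shortfall. Boost the signal by incubating permeabilised cells with unconjugated AE1, AE3 and CK3-6H5, washing, and adding Alexa Fluor 488 anti-mouse IgG1. Pair this with an IgG2a CD45 clone, such as 5B1, to keep the secondary off marrow leukocytes. I cannot promise the same gain in marrow, so first try both stains on control marrow seeded with weakly expressing cells.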